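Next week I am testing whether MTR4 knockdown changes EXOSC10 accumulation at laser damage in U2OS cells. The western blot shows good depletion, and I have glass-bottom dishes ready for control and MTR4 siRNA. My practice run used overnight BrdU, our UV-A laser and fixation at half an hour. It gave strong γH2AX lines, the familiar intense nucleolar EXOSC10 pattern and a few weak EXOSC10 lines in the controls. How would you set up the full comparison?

First make the control stripes visible. With EXOSC10 packed into nucleoli, direct staining misses recruitment, leaving little room to detect a decrease. Give both siRNA groups 40 nM actinomycin D for the hour before lasering, staggering dishes to match exposure. Shutting down RNA polymerase I frees the protein, but micromolar doses also inhibit polymerase II and suppress its recruitment. The evidence is qualitative and from HeLa, so titrate in U2OS to the lowest dose that dims nucleoli and brightens nucleoplasm. Verify equivalent release in both groups, then compare their fractions of EXOSC10-positive γH2AX lines.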